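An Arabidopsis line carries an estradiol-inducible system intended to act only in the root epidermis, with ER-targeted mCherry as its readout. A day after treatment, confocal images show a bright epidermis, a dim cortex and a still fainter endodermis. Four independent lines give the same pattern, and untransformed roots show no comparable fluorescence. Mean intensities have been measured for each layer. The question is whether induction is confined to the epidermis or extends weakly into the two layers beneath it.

Start with where the protein goes. Product that enters the ER generally stays in its cell. Some may remain free, perhaps because an internal start codon skips the signal peptide or because targeting is incomplete. Free mCherry, at about 27 kDa, crosses plasmodesmata.

After background subtraction, a cell's signal is therefore:

Total = ER protein + free protein + optical spillover.

Graded transcription makes the first term fall with distance. Movement from a bright source makes the second term fall with distance. Layer means cannot distinguish these cases, and independent lines reproduce either because they share the construct. Untransformed roots reveal only autofluorescence.

The terms do differ in location. ER protein surrounds the nucleus, while free protein enters it. The procedure follows from that difference.

1. Because the nucleus separates the two pools, take thin, high-magnification sections through cortical and endodermal nuclei, with the exposure set for these dim cells.
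2. Score each layer. A network and a ring around a dark nucleus indicate ER protein. A filled nucleus and cytoplasm indicate free protein. Haze crossing cell boundaries suggests spillover.
3. Because mobile protein thins out as it spreads, compare intensity with distance from the epidermis. Declining nuclear and cytoplasmic signal beside an ER-labeled source points to movement.
4. Because only the ER pool stays put, assign expression only where it is clear, allowing for inheritance through division. Report cells with only free signal as probable recipients, although weak expression is not excluded.
5. Because real induction should survive a change of reporter, repeat with ER-targeted CFP, ER-targeted YFP or a bulky tandem fluorophore. A halo that vanishes at comparable sensitivity was probably an artifact. RNA in situ hybridization tests this independently.

The mobile fraction and its range have not been quantified, so the equation supplies no correction factor. The cause is also untested, so removing the internal start codon is an unproven fix that would need these same checks.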